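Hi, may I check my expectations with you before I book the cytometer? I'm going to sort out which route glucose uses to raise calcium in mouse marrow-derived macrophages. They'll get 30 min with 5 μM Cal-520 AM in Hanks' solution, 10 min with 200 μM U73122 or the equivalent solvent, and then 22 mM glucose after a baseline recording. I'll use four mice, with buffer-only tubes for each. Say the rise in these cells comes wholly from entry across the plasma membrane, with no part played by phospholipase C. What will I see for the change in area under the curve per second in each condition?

Let's follow the signal from outside the cell to the final number. Calcium crosses the plasma membrane, binds Cal-520 trapped in the cytosol, and gives fluorescence that we compare with baseline. If U73122 touched only phospholipase C, we would get the same glucose response with drug and solvent, and little change in either buffer tube.

But we are using 200 μM, whereas the usual range is about 1 to 10 μM. U73122 is a greasy aminosteroid that accumulates in membranes, and it carries a maleimide that reacts with protein thiols. Even at ordinary doses it can inhibit calcium channels and disturb calcium stores independently of phospholipase C. Some will precipitate or stick to plastic, but we would need to lose roughly 95% just to reach the top of the usual range, and protein-free Hanks' offers little to mop it up. So the entry route itself is likely to be impaired.

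Next we reach the dye. Damaged membranes can let calcium in before the recording starts and let Cal-520 out. A raised baseline or a depleted indicator leaves less room for a glucose response, and a live gate may discard the worst affected cells. The solvent control reproduces none of this, while drug plus buffer reveals drift but cannot reveal blocked entry.

We should therefore expect a positive change in area per second with solvent plus glucose, and roughly zero with solvent plus buffer. With U73122, the glucose response will most likely be strongly reduced or absent, close to its own buffer control, which may drift. That would falsely suggest a role for phospholipase C. Before booking, we should titrate around 1 to 5 μM, confirm inhibition of a UTP response, and check raw baseline, viability and ionomycin responses. Matched U73343 helps, although it lacks the reactive maleimide and so cannot control for thiol reactions. Brief removal of external calcium with EGTA tests entry more directly and should abolish the rise.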